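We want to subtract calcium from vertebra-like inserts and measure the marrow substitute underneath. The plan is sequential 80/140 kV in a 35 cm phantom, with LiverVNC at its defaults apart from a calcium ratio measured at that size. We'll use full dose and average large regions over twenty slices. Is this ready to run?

Most people would worry about noise, but your dose and averaging deal with that. My concern is an adjustment developed for one material being applied to another. It carries its origin's habits along, making the new material seem more like the old. Adult landmarks likewise put the depth where slow brain waves reverse polarity too shallow in young rats, whose circuits differ.

LiverVNC assumes that you entered a head-sized iodine ratio. Calcium's ratio changes less with size, and yours already includes size, so it ends up too high. Leftover calcium would pass for denser marrow, with calcium itself reading roughly a fifth low.

The direction depends on acquisition: ratios rise with size in sequential scans but fall in split-filter scans, where abdominal results can saturate high or low. So first confirm your trend with several concentrations at 20 and 35 cm. Switch off the iodine beam-hardening correction, use the 35 cm ratio with basis materials matching your background, and check that the subtracted inserts match a calcium-free one.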